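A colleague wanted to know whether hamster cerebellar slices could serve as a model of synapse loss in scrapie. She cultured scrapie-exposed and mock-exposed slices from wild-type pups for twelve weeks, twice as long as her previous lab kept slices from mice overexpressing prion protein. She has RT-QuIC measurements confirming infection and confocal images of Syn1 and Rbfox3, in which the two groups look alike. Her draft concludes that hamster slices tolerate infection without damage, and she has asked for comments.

The draft risks mistaking damage that has not yet developed for tolerance. Slices need not run ahead of the living animal, and degeneration can trail prion accumulation by months. In wild-type CD1 mouse slices exposed to RML, load levels off around week 11, yet detectable neuronal and synaptic loss should be expected only around weeks 20–24. A twelve-week harvest would make even that tissue look tolerant.

She should look up when hamsters with her scrapie strain lose cerebellar neurons, then schedule harvests every four weeks through that time and beyond. Untreated infected slices will show when seeding activity levels off, and she can provisionally allow nine to ten weeks more. Most replicates belong in the last two harvests, with age-matched mocks at each.

The mouse dates rest on limited evidence and do not transfer to hamsters, and slices from some species lag well behind the animal. Good mouse cultures survive 168 days, but she needs a pilot to establish both survival and onset in hers. For now, she can report only that no loss was detected by week twelve.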